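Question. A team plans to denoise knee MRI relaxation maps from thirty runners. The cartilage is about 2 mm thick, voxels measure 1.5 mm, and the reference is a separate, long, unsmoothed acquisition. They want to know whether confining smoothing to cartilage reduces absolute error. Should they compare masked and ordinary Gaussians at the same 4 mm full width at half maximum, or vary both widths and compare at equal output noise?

Model answer. The methods differ in two ways at once: where they draw their values from, and how many values they draw. When a score responds to an incidental difference, the side that it favours gets credit for the property under test. In Hi-C sequencing, which records DNA contacts, the inactive X chromosome yields excess reads, possibly because of its folding, and so appears to have extra copies.

Here the incidental difference is the strength of averaging. Cartilage is barely more than one voxel thick, so masking leaves a sheet of neighbours where the ordinary filter has a ball. If the error score punishes blur, the mask could win through weakness alone. How much this matters in cartilage needs checking.

The team should compare at equal noise, because equal width does not mean equal smoothing. They should filter many unit-variance white noise images on each knee's grid, and calculate the effective voxel count, N = 1/output variance. They should then narrow the ordinary Gaussian to match the masked filter's median N within cartilage, checking the match against real noise. Lower error at matched N supports masking. An unsmoothed arm will show whether either filter helps at all.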